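Dear colleague,

Scanning ion-conductance microscopy is meant to measure tiny heights without touching the sample. Its pipette, however, hovers closer over strongly charged surfaces, so a weakly charged membrane lying on one seems too thick. Steps between identically charged surfaces come out right. The general point is that a comparison inherits any other difference the instrument can sense. Now to your plan.

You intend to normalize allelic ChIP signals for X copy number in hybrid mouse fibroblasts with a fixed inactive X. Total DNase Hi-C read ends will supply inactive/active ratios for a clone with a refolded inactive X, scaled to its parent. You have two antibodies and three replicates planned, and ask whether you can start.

Your samples differ in something besides amount, and a detector that senses it will misstate amount. Folding is probably your surface charge. Evidence from a few lines shows that contacts within chromosomes inflate the inactive X, so your correction could manufacture a loss of binding.

Change that calculation before starting. The parent is not a matched reference, because the clone's inflation can be greater. Count only contacts between different chromosomes, omitting those between the two Xs. Give each end its allele from its own variants, normalize to balanced autosomes, and check the resulting ratio against your ChIP input.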